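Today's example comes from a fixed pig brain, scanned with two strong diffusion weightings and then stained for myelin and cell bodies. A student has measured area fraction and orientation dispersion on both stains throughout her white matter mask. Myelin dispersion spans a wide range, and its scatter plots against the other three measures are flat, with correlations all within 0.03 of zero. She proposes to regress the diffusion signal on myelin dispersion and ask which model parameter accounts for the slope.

Go ahead with the single regression she proposes. That approach gets into trouble when the more dispersed voxels also have less myelin. The slope then picks up a small drop in spherical mean from density, enough to make dispersion look like axons giving way to extra-axonal space. Her dispersion values are unrelated to myelin density and to both cell measures, so adding those predictors would leave her slope essentially where it is.

Here is how she proceeds. First, she describes each shell with two rotational invariants, l=0 for the mean and l=2 for anisotropy. She regresses these on centred myelin dispersion, keeping the intercept as her baseline signal.

Next, she multiplies the slopes by the span of dispersion between its 0.1th and 99.9th percentiles. Call that change Δy. Resampling voxels with replacement gives its covariance, C.

Now she needs patterns to compare it with. She simulates about 20,000 parameter sets plausible for fixed white matter and nudges each parameter in turn, trading fractions in pairs so that they still total one. She learns how the mean μ and covariance Σ of each signal derivative depend on baseline.

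Then she evaluates each candidate using Δy ~ N(aμ, a²Σ + C), integrates over positive and negative sizes a, and scales the scores to sum to one.

Finally, she plots the winning prediction over her measurement and calculates the chi-squared distance. Remember that something always wins, even when nothing fits, and a mismatch should be called unexplained. If orientation dispersion is the answer, anisotropy will fall while the means stay put. Looking matters, because this scoring has been tested on little real tissue, considers only one change at a time, and cannot account for what the stains miss. If the pattern fits, she reports it.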